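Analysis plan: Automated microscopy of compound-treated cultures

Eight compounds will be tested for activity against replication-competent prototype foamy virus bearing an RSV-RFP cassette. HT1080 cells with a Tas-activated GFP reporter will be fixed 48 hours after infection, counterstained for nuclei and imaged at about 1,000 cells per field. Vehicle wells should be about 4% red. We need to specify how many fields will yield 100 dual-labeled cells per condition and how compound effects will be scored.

Field counts will assume that about 10% of red cells in vehicle wells are also green, unless a pilot provides our own value. Permissive cells do not guarantee high overlap. A mostly green population is expected when RFP is joined to Tas by a 2A peptide, whereas the RSV cassette labels many cells with no indicator signal.

The number of nuclei required equals the dual-labeled target divided by the product of the red fraction and the green share. For vehicle, this is 100/(0.04 × 0.1) = 25,000 nuclei, or 25 fields. Assuming 50% overlap would suggest five fields and deliver only about 20 cells.

Each treatment will be sized separately. For strong inhibition, we will budget for a share of 0.01, requiring 250 fields, or 750 if red cells also become three times rarer. Fields will be spread across as many wells as necessary.

Scoring red counts alone could overlook a compound that mainly reduces Tas activity. Every compound will therefore receive two scores relative to vehicle, one for RFP titer and one for the green share of red cells.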